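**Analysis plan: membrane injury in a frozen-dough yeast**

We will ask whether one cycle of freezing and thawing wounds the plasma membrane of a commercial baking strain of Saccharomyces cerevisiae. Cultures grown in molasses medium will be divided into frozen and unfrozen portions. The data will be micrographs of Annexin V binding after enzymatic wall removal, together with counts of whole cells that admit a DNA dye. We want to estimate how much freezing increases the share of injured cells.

**Primary outcome.** We will score the percentage of cells with Annexin V signal outside bud scars. Digested wild-type yeast from rich medium stain at scars without added stress, so a count of all patches includes background. The pattern is not established for our strain, medium or stress, and we will check it here.

**Preparation.** Alongside frozen and unfrozen portions, we will process cells given 0.02% SDS in YPD for three hours as a staining control. Digestion will use 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol. We will start from the wild-type conditions of 90 minutes at room temperature. Cells will be washed in sorbitol buffer, incubated for 20 minutes with Annexin V in calcium-containing binding buffer, and counterstained with Calcofluor white.

**Quality checks.** We will record how often unfrozen cells have patches and whether these lie mostly on chitin rings, which identify scars. Widespread staining will be investigated as possible digestion damage or death. If staining is absent, we will verify the reagent on the SDS control.

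**Scoring.** Patches on rings will be excluded. Every other patch will count, including any on chitin spots, because removing all chitin-associated signal would discard the kind of damage seen with SDS. The effect estimate will be the frozen percentage minus the unfrozen percentage.

**Secondary outcome.** We will measure uptake of 2 ng/ml DAPI over 15 minutes in YPD for frozen and unfrozen cells, each with and without 20 mM EGTA. This chelator greatly increases uptake under mild SDS, though whether it blocks resealing or worsens damage is unresolved. Neither value will be presented as an exact wounding rate, and low uptake will not be read as absence of injury.

**Decision.** If the quality checks pass, we will report the difference in signal outside rings. Otherwise, we will withhold that estimate until the control staining is understood.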